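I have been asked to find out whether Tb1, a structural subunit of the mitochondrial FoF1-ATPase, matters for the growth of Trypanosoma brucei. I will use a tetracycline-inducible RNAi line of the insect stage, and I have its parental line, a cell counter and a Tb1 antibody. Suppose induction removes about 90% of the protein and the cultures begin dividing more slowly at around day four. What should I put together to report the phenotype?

First I should decide whether counting cells is enough. It falls short in cultured bloodstream forms, which can lose over 90% of Tb1 and still grow and stain with TMRE normally. For those I would measure the carboxyatractyloside IC50, which drops tenfold or more, and confirm ATPase loss on native blots. But my cells are the insect stage, and they slow down by about day four. The defect already shows in the counts, so an ordinary growth curve will do.

My steps are these.

1. I will split a healthy, exponentially growing RNAi culture into flasks with and without tetracycline, all at the same density, with three independent cultures for each condition.
2. I will treat the parental line the same way, to see whether tetracycline itself affects growth.
3. I will count at the same time every day for at least a week, so that the curve extends well past the onset of slowing.
4. I will dilute the cultures before they become crowded, replace the tetracycline in the treated flasks and record each dilution factor. Crowded controls would slow down too and hide the difference.
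5. I will multiply each count by the product of all earlier dilution factors and plot this cumulative density on a logarithmic axis.
6. I will calculate doubling times before and after day four. Each is the elapsed time multiplied by ln 2, divided by the natural logarithm of the fold increase in cumulative density.
7. I will blot for Tb1 on days zero, two, four and six, with a loading control, to relate protein loss to the change in growth.

If the slowing repeats in the induced cultures and is absent from the controls, I will report that Tb1 is needed for normal insect-stage growth, with the curve and the blot as evidence.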